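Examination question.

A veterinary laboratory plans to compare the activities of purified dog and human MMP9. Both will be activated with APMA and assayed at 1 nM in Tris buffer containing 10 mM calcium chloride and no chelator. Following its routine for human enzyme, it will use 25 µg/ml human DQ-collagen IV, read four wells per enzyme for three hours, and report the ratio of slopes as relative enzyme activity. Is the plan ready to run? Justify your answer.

Model answer. Metalloproteinases are easily silenced by loss of their metal ions, but this buffer supplies calcium and contains nothing to strip zinc.

The weaker point is that a measuring substrate proven for one species is being treated as neutral between two. Related enzymes can differ in what they cleave, so a rate on a single substrate mixes how active a preparation is with how well that substrate suits it.

Here the collagen is validated only for the human enzyme. Should dog MMP9 handle it poorly, the ratio would understate the dog preparation, perhaps making it seem inert. This is a suspicion drawn from the mouse enzyme, whose behaviour is sparsely documented and unexplained, and so cannot predict the dog's.

The precedent is that human and mouse MMP9 are not interchangeable on human DQ-collagen IV. At 1 nM the human trace rises, whereas the mouse trace reportedly follows the blank, although that enzyme cleaves gelatin and peptide. The plan therefore needs a preliminary step. Test each enzyme separately on the collagen and on 25 µg/ml DQ-gelatin, reading the gelatin for 30 minutes with its own blank. If both cleave gelatin, dilute them into the range where rate tracks concentration, compare blank-corrected slopes per nanomolar enzyme, and report the result as activity on gelatin.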